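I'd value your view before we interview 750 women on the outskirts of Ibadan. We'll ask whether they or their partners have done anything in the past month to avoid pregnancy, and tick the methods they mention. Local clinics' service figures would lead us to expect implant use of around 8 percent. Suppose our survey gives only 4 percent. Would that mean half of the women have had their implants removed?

A quick report of widespread removal would mistake not mentioning an implant for not having one. At selected sites in Nigeria, Ghana, Kenya and DRC, implant and injectable reports can roughly double when interviewers follow the open question by describing and asking about each method. Overall modern use usually rises a few points. Your questionnaire could therefore produce a gap of that size, but results differ between labs, so try the prompts in Ibadan first.

Keep your opening question, then cover every method she didn't name, even if she denied using anything. Log the two kinds of answer separately.

Don't take a rise to 8 percent as proof either, since prompts may draw false reports. With permission, check implants and injectables against clinic records, including removals. If prompt-only reports are confirmed about as often as volunteered ones, that points to missed use. Much weaker confirmation suggests overreporting, though covert use may be harder to document.

Show both estimates under most-effective-method and any-use coding, as these can rank modern and traditional gains differently. Base any claim about removals on asking about them directly and on the records.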